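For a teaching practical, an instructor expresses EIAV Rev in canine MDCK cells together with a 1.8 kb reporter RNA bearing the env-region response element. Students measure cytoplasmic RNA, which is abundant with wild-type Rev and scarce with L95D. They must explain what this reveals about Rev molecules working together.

**1. Does this establish a need for multimerization?**

No. L95D also loses nuclear localization, so it fails even where poor multimerization is tolerated.

**2. What should the class use instead?**

They should use L95D with a C-terminal SV40 nuclear localization signal, allowing for incomplete rescue, or the normally localized E109K, whose milder defect can miss dependence. Staining should confirm nuclear entry in these cells.

**3. Would preserved export predict the behavior of a 5 kb reporter?**

No. Dependence generally increases with transcript length, so that reporter needs its own test.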